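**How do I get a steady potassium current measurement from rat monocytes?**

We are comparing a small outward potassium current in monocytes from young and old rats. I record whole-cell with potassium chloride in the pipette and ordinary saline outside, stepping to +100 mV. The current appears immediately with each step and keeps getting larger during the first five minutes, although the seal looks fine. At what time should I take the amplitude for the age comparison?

Most people would first swap chloride for gluconate, make the bath a bit hypertonic and wait for a plateau. That plateau may still include anion current. In neutrophils, LRRC8A channels open in response to dialysis even while the cell shrinks, and gluconate retains around 16% of chloride's permeability. Your growing current fits that pattern, though rat monocytes need their own check.

Do switch to gluconate inside and out, but also bathe the cells in 100 µM NPPB for the entire recording. Keep the pipette's ionic strength close to 150 mM without trading salt for sugar. If proton current intrudes, use 100 µM free Zn²⁺, remembering that gluconate binds both zinc and calcium.

Try these inhibitors on your potassium current in amphotericin perforated patch first, where the anion current should stay quiet. If NPPB alters it, do the age comparison in that configuration without the drug.

Finally, return chloride to the bath at your latest measurement time, preserving free divalents and accounting for junction potentials. Extra outward current reveals remaining anion conductance. Once that is negligible, choose one time point for both ages.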